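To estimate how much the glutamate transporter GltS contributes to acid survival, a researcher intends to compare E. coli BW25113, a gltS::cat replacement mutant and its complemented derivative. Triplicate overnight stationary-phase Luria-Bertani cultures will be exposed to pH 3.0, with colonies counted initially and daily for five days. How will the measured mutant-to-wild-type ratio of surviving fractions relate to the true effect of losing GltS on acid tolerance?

The obvious reading is that the ratio directly estimates the effect of losing GltS on acid survival. A ratio near one means little contribution, while a ratio of 0.1 means that a mutant cell is one tenth as likely as a wild-type cell to survive to that day.

A general growth defect could undo this if the mutant gave fewer colonies simply because it grew less well. However, each strain's survivors are divided by its own initial count, so a lower starting density cancels out, as does any constant difference in plating efficiency. E. coli also does essentially no growing at pH 3.0, so the strains cannot drift apart through different division rates during the challenge. Slower growth on the plates would make colonies smaller without reducing their number, given normal incubation.

A growth defect would still matter if it kept the mutant from reaching stationary phase, when acid resistance is much higher. That would require a severe defect, which is implausible here. Luria-Bertani medium supplies abundant peptides and amino acids, E. coli has other glutamate transporters and makes its own glutamate, and overnight incubation leaves hours to spare.

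The straightforward reading therefore holds. Within the scatter of the triplicates, the ratio at each time point should reflect the true effect on stationary-phase acid tolerance under these conditions, and restoration of wild-type survival in the complemented strain would tie any difference to gltS.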